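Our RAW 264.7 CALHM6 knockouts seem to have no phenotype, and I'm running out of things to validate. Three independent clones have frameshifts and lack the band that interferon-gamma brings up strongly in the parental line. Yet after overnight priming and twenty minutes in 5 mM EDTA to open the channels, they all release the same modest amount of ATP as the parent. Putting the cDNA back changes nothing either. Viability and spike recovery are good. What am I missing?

My best bet is that your knockouts are fine and the assay isn't measuring CALHM6. Brief calcium removal releases ATP through CALHM1 but not detectably through CALHM6, probably because CALHM6 sits inside macrophages until recruited to cell contacts. A strong band needn't mean surface channels. Identical release from parent, knockout and rescue suggests background from handling or another route, such as connexin hemichannels.

Drop the EDTA and seed parent, knockout and rescue at about 150,000 cells per well in 48-well plates, preferably unprimed. Add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 in normal calcium-containing medium, and let ATP accumulate for three hours without washing. The inhibitor slows breakdown by cells, which spike recovery in supernatant won't reveal. Compare each line's increase over inhibitor-only wells, using nanomolar standards in matching medium and checking LDH. These conditions suit primary macrophages, so run a pilot time course for RAW cells.

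If ATP rises equally regardless of genotype, another pathway dominates, so try suppressing it with 50 to 100 µM carbenoxolone. Check location by surface biotinylation, and if CALHM6 is absent, try coculturing with activated NK cells.

CALHM1-transfected cells in EDTA make a positive control for detecting release. If they respond and surface CALHM6 still does nothing, move to patch clamping or an NK activation readout, ideally with primary macrophages, though NK cocultures can miss the defect. I wouldn't make any more clones.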